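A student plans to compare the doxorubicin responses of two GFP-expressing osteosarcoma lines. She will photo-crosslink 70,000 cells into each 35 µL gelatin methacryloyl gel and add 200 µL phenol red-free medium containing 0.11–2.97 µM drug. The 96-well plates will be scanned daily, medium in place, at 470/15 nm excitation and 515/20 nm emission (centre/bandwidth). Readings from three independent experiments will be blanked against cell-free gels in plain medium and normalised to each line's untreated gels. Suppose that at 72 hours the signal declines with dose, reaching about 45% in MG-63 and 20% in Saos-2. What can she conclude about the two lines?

An encapsulated cell first meets a burst of light and radicals, then doxorubicin diffusing through roughly a millimetre of gel over hours. Untreated cells share the crosslinking stress, and the delivery delay is short against 72 hours. The drug itself fluoresces and is missing from the blanks, but it emits mainly around 560–600 nm, well beyond her 505–525 nm window. At 3 µM it also absorbs only a few percent of the excitation light, equally for both lines.

As DNA damage accumulates, the cell stops dividing and may enlarge while still making GFP. If it dies and leaks, some fluorescent protein stays in the well. Both effects can hold the signal above the living cell fraction, so 45% and 20% are not exact survival figures. To erase the difference, though, MG-63 would need over twice the inflation that Saos-2 has. That is possible, but less likely than a real difference in response.

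Meanwhile, the untreated cells keep dividing, so arrest alone makes a faster line look more sensitive. MG-63 usually grows faster, which works against the observed ranking. Saos-2 controls are also unlikely to expand fivefold in three days in a gel, so a fall to 20% suggests cell loss as well as arrest.

She can reasonably conclude that both lines respond dose-dependently and that Saos-2 is the more sensitive in these gels at 72 hours. She should report the values as GFP signal relative to untreated gels, and use her daily scans to see whether either line fell below its starting level.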